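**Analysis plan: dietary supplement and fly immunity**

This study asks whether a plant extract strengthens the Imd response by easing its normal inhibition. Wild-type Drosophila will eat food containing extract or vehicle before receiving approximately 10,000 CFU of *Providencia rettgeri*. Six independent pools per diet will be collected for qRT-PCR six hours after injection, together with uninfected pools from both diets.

The primary endpoint will be *Attacin D*, expressed as reference-normalized 2^(−ΔΔCt) against infected, vehicle-fed flies. Diptericins will only document induction, because at this dose and time they can remain unchanged despite lost inhibition. *Defensin* will be secondary, since its shared Toll input here can obscure relief of Relish-only repression.

Because findings differ between laboratories, we will interpret a negative result only if *pirk* mutant controls show elevated *Attacin D*. Pathway dependence is stimulus-specific, so any replacement challenge will require a transcript induced in *spätzle* mutants but not in *Relish* mutants.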